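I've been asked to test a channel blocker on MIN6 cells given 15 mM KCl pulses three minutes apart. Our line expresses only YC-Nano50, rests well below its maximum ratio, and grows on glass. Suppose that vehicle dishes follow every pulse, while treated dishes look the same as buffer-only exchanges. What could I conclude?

I'd be inferring absence from a silent sensor, which misleads when a weakened signal falls short of the sensor's working range. RCaMP can go silent under H89 in these cells although spikes continue, probably because its Kd is near 1 μM.

That explanation needs an indicator that binds too weakly to notice modest rises. Mine has a Kd of about 50 nM and room to climb from rest. It is the very indicator I'd use to check a flat RCaMP trace, and the vehicle dishes would show that the stimulus works.

I can take the ordinary reading without adding dishes, and report no detectable KCl-evoked spikes under the blocker, as measured with YC-Nano50.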